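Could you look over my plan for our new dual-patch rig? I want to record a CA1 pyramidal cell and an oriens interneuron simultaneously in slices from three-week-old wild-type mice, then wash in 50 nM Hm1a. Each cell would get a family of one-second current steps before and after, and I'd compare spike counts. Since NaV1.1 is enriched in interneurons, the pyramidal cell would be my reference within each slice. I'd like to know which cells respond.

Add a stimulating electrode and measure how often a fixed synaptic input fires each cell. Long steps can give unchanged rates in responsive neurons, probably because they bypass dendritic amplification. Also use vehicle as your reference, since wild-type pyramidal cells should respond too, even with inhibition intact.

1. Cut angled parasagittal slices to preserve interneuron connections. Record in current clamp near −60 mV, with no more than 50 pA of holding current and no synaptic blockers.
2. Stimulate the Schaffer collaterals. They excite pyramidal cells directly and oriens interneurons through them. Use alveus stimulation to bypass that relay.
3. Find an intensity for each cell that gives four to six spikes from ten shocks at 1 Hz. Your pair will probably need two settings, run in separate blocks.
4. Apply Hm1a and repeat at exactly those settings. The change in spike probability is your primary result, and it should be positive in both classes.
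5. Afterward, find the intensity that restores 50% firing and divide it by the starting value. Below one means increased excitability.
6. At matched probability, read threshold where dV/dt reaches 10 mV/ms. Expect it to fall by a few millivolts in alveus-driven interneurons.
7. Check threshold with 10 ms somatic pulses at rheobase, before and during drug. These can detect Hm1a, though they may miss genotype differences if you add mutants later.

Track the fiber volley and field EPSP slope throughout. Hm1a may act on upstream neurons, NaV1.2 or NaV1.3, and response size does not report NaV1.1 abundance.

Ten trials are adequate for group comparisons. To call individual cells, collect fifty per condition and calculate SE = sqrt[(p1(1−p1) + p2(1−p2))/n], with p1 and p2 the probabilities before and after and n the independent trials per condition. Require a change beyond both two SEs and your time-matched vehicle range. That rule is reasonable but unvalidated.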